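Under blue light, the LOVTRAP system releases a protein parked on mitochondria. Its sensor resets within tens of seconds of darkness, but the protein can stay adrift, probably in part because its anchors clump. Anyone who infers recapture from the sensor's reset will overestimate recovery.

Similarly, B cells given the cytokine IL-13 can promptly phosphorylate the messenger STAT6 and yet make little of the surface protein CD23 next day. A shortened receptor allows the first response while suppressing the second. In each case an opening event is taken as proof of an outcome that needs more.

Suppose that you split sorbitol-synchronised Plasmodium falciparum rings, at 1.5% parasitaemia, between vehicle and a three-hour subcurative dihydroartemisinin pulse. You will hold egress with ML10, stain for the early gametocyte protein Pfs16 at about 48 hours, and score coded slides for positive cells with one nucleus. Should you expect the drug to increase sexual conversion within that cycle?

Pfs16 is an opening event too, and cells can reach it without going further. It stands where the sensor reset and STAT6 stood, with gametocyte development in place of recapture and CD23. The likely error is therefore a false claim of induction.

You may indeed see more positives with no detectable increase in gametocytes. The drug possibly turns on only part of the sexual programme, but the evidence is thin and the usual size of the excess is unknown. Requiring one nucleus may not help, since stalled asexual parasites can also have one. Proceed as follows.

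1. Choose a dose that most parasites survive, and add N-acetylglucosamine after washout on day 0. Reserve ML10 for the staining aliquot.
2. Measure parasitaemia in each arm on day 1, before rupture.
3. Count only clearly D-shaped or elongated gametocytes on day-4 Giemsa smears. Smear both arms again later to check for delay.
4. Report gametocytaemia and percentage conversion, calculated as 100 × day-4 gametocytaemia / day-1 parasitaemia.
5. If Pfs16 alone rises, record "increased marker positivity without demonstrated conversion".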